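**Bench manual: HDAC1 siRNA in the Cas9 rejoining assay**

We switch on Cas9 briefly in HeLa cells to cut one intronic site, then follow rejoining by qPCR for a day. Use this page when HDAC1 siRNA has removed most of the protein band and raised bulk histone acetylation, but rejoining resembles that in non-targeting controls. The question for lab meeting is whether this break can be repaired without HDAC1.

Measure HDAC1 occupancy and H3K56ac at the cut across the whole repair period before answering. Even a faint band may represent ample enzyme for one locus.

1. Harvest uncut cells, cells at the end of induction, and early, middle, and late repair samples. Depleted cells may recruit late. Split each harvest for blots, repair PCR, and chromatin so that the readouts are comparable.
2. Run ChIP for HDAC1, H3K56ac, total H3, and IgG. Use identical transfection conditions and antibodies in both arms, since either could alter the apparent timing.
3. Place primers to one side of the cut to include unrepaired DNA. Check a distant locus for specificity, and verify equal cutting.
4. Convert to percent input and remove IgG background. Residual occupancy is knockdown divided by control, which is meaningful only with a clear control signal. Divide acetylation by H3 to allow for histone loss.
5. Look for HDAC1 arriving as acetylation falls, because this suggests surviving activity and calls for retesting with a degron or knockout. Answer yes only when repair stays normal with occupancy near background and acetylation persistently high.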